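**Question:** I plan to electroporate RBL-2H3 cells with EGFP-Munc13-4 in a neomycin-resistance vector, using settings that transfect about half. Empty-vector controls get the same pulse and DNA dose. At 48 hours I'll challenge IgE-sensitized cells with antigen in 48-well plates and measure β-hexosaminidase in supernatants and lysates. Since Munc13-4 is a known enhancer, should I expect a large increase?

**Best answer:** Most people would worry about damage from the pulse, but your controls share that, so it shouldn't bias the comparison.

My concern is that you treat some of the cells and measure all of them. Whenever a group contains many members that belong with its comparison group, the two look too similar. Something like this happens in mouse hearts soon after infarction: a fluorescent reporter misses most activated fibroblasts, probably because it lags, and they blur the comparison by landing in the "negative" fraction.

Half the cells in your Munc13-4 wells are effectively controls, releasing enzyme into the same supernatant. Expect to lose about half the effect. The increase may be barely visible, and you could decide that a good construct doesn't work.

You can fix this within your 48 hours. In electroporated RBL-2H3 cells, a single day of G418 can take the positive fraction to nearly 90%. Why it acts so quickly isn't known, and the evidence is from one laboratory, so check the green fraction by cytometry.

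Start with at least double your usual cells. Leave them drug-free for 24 hours, then give both groups 0.6 mg/ml G418 for 24 hours. Wash, replate equal viable numbers and sensitize. Reduced dilution alone should make the difference about 1.7 times larger.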